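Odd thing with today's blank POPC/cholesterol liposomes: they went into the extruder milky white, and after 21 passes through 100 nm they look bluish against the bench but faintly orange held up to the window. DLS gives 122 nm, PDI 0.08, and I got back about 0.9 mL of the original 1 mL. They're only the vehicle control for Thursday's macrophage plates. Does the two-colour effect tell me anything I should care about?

No, that's just how a good suspension of small liposomes looks. Particles well below the wavelength of visible light scatter blue more strongly than red. Against the bench you see the scattered light, which is bluish, and against the window you see the transmitted light, which has lost some blue and looks orange. The starting material was white because large multilamellar vesicles scatter all colours about equally.

Your numbers agree. A diameter of 122 nm is typical for a 100 nm membrane, a PDI of 0.08 means a narrow distribution, and losing 0.1 mL to the extruder's dead volume is normal.

Keep them capped at 4 °C in the dark, without freezing, and they should be fine for Thursday. As they're going on macrophages, pass them through a sterile 0.22 µm filter if you haven't already, using a small-diameter one to save volume, and dose them at the same lipid concentration as the loaded liposomes.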